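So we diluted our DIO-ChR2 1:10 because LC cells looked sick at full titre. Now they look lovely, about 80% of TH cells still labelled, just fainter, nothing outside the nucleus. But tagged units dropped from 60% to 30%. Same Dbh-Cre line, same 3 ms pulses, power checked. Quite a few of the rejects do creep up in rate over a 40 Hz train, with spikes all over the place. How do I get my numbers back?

Lengthen the pulses, tag on firing rate and keep the dilution. With less ChR2 per cell, 3 ms probably leaves many LC neurons below threshold. The creep at 40 Hz fits small depolarisations summing, and 80% labelling says the cells are still there to tag.

- Give ten to twenty 1 s pulses, 15 to 20 s apart. Accept units with matching waveforms and a consistent rise over the preceding second (paired permutation test, p < 0.01).
- Interleave 3, 20, 100 and 200 ms pulses, 3 to 5 s apart, with 20 trials each. If reliability climbs with duration, you have your answer. Report latency and jitter, but don't reject on them, as they largely reflect photocurrent size.
- Drop any requirement to follow 40 Hz, which is demanding even for strongly expressing LC cells.
- If responses remain marginal, try up to double the power, watching for heating, light artefacts and overlapping spikes.

Cells that need long pulses count as tagged, provided only TH cells express, because LC neurons appear to inhibit rather than excite unlabelled neighbours. That may not hold in every preparation, so check that some nearby units stay unaffected or slow down, which also argues against general arousal, and run an opsin-free control.

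If that doesn't restore the yield, allow another two weeks of expression or try 1:3 and 1:5 in a few mice, checking cell health at your full experimental duration. I'd also avoid pooling with the full-titre units, as sick cells may have fired abnormally.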